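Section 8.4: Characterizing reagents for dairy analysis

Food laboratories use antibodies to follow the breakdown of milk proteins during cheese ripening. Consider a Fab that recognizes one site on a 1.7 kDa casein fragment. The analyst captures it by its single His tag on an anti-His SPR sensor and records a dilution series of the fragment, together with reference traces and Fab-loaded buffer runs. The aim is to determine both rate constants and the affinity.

Antigen binding can apparently release the much heavier Fab, a loss that buffer runs cannot reproduce. After subtraction, look for sagging or negative tails that deepen with concentration, and exclude reference binding. If either persists, global 1:1 fitting will mislead.

Instead, fit association only before the sag, using R = Req × (1 − exp(−kobs × t)). The slope of kobs against molar concentration is ka. Fit dissociation separately to R = A × exp(−kd × t) + offset, permitting negative offsets. Then KD = kd/ka. Because this approximation lacks independent validation, confirm that the estimates survive changes of fitting window.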